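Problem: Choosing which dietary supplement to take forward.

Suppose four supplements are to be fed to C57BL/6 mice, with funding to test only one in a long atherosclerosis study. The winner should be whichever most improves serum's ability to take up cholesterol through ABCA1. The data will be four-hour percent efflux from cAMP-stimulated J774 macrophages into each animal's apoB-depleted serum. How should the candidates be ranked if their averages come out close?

Explanation: Stimulated totals cannot settle this choice, whether close or far apart. At least four fifths or so of that efflux occurs without cAMP, which adds no more than two percentage points. Tied candidates can therefore differ in the response you care about, and the apparent leader may only raise baseline efflux.

Action:

1. Assay every serum, including control-diet samples, in triplicate on cells pretreated with and without 0.3 mM cpt-cAMP for 16-18 hours.
2. Put serum-free blanks and lipid-free apoA-I on the same plate under each condition. A weak apoA-I response calls for troubleshooting the cells or induction. If it rises severalfold, proceed even when serum increments are near zero.
3. Subtract each condition's blank, then take stimulated minus unstimulated percent efflux for each mouse. Leave negative results in the averages.
4. Tabulate this ABCA1 proxy in percentage points next to both totals. Treat mice as replicates, with enough wells and animals, judged from pilot scatter, to distinguish fractions of a point.
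5. Advance the supplement that most convincingly raises the increment above the control diet.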